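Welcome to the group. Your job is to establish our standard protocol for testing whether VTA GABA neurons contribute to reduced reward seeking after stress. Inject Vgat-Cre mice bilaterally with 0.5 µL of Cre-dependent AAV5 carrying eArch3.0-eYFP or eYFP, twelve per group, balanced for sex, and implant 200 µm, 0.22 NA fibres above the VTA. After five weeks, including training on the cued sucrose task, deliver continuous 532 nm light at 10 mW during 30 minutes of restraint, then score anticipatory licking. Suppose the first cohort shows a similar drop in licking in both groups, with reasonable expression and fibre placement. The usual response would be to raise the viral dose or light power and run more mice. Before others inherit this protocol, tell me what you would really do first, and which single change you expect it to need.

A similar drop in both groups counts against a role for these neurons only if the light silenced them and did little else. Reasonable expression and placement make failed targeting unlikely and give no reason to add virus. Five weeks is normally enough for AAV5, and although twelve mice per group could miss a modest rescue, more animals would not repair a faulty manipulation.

What kind of fault would more light or virus actually cure? They could help if too few neurons were inhibited from the outset. They offer no assured remedy if inhibition starts well and then fades while the pump is driven for 1,800 seconds. Licking cannot distinguish these faults, and a brief test pulse would detect only the first, so the useful measurement is firing over time.

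The first step should be to record light-responsive units in a few Arch mice throughout 30 minutes at 10 mW, resolving the first minute in seconds. The reference should be restraint without light, because stress itself can alter firing. Weak suppression from the start would implicate delivery, a return towards the reference rate would show escape, and sustained suppression would make the behavioural null worth taking seriously.

Logic alone cannot choose among those outcomes. Limited experimental evidence on these opsins in VTA GABA neurons supplies the expectation, which is that the effect of eArch3.0 can fade within a minute or so while that of eNpHR3.0 can last the session. Other laboratories' results are mixed, and the reason is unknown.

The single change expected is therefore a switch to eNpHR3.0 at the same injection volume and light settings. It should become the standard only once recordings show late suppression about as deep as early suppression.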